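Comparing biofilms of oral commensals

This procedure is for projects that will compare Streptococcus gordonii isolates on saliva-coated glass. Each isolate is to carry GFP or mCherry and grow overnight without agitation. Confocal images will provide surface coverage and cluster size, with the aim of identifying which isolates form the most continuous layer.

1. Grow each tagged strain alongside its untagged parent in three independent cultures. In static sucrose biofilms, an S. mutans isolate can form a lawn with a GFP construct but clump with an mCherry construct. Whether S. gordonii does likewise needs checking.
2. Verify fluorescence, because plasmid loss could mask a change.
3. View at least five sites per sample in brightfield, which shows both strains equally.
4. If a strain consistently differs, test the other reporter, which may match better.
5. Use only strains resembling their parents, to avoid ranking effects of tagging.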